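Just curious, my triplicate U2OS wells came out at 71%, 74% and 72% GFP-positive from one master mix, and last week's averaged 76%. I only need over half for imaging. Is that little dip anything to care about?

No, that dip is nothing to care about. You averaged about 72% against 76%, and transfections routinely move by more than that between weeks with small differences in confluence, passage and complex formation. Your triplicates are tight because they shared a master mix and a day, so they understate the normal variation between experiments.

You're comfortably above the half you need, so keep the protocol as it is and go ahead with imaging. I'd only look into it if the numbers slid toward 60% over several runs, starting with seeding density and a fresh vial of cells.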